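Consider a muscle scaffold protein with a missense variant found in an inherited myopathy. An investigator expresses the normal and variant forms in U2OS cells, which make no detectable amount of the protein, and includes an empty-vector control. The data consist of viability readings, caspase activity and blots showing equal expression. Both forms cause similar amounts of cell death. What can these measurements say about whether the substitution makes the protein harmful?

Start with what the cell experiences. It may contain a paralog that does the scaffold's job, even though the scaffold itself is absent. Call the paralog's activity P and the added wild-type activity W. Suppose that damage, f, is zero until total activity passes a threshold, and that P alone lies below it.

Wild type then causes damage f(P + W). A variant with ordinary activity V and a separate harmful effect G causes f(P + V) + G.

The measured difference is therefore G + f(P + V) − f(P + W). If the variant has lost some ordinary activity, these terms can cancel even when G is large. Matching expression does nothing to prevent this.

Now remove P. Provided W and V each fall below the threshold, wild type causes no damage and the variant causes G. An inactive variant resembles empty vector. The experiment follows from this.

1. Identify paralogs that share the scaffold's function or bind it, and measure them in U2OS and, if possible, muscle cells.
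2. If one is abundant in U2OS, cross control and paralog siRNA with vector, wild type and variant.
3. Give siRNA 24 hours before plasmid, at a dose that leaves vector cells healthy. Transfect overnight and allow 24 hours of recovery.
4. Measure viability and caspase activity, and blot parallel wells for depletion and matched expression.
5. Divide each reading by vector given the same siRNA. Calculate (variant − wild type) after knockdown minus (variant − wild type) after control siRNA, and test this interaction across independent experiments.

Toxicity that persists only with the variant supports a toxic gain of function. If both forms remain toxic, check depletion and titrate expression. Confirm with a second siRNA, then compare patient cells with corrected controls and test whether lowering the variant rescues them.

The threshold model is plausible but unproven, and altered binding to the paralog could also contribute. Experimental support is narrow, so the six conditions are your test of whether masking occurs here.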